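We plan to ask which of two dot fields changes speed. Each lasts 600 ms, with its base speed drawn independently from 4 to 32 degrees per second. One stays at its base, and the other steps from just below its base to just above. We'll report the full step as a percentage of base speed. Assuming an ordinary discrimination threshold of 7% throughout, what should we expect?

Duration is often a worry in speed tasks, but yours is fixed and cannot identify the target.

A step that straddles a base value raises another question: can people answer from a smaller difference than you report? With a shared base they can, by comparing end speeds only half a step apart. The proper comparison with ordinary discrimination is then (end speed − standard)/standard.

Your bases, though, vary independently over an eightfold range, swamping a half-step of a few percent. Observers have to judge the step itself, so its full size is the right description.

Comparing two changes takes four speed estimates instead of two. With independent, equal noise, that predicts 1.41 times 7%, or about 10%, though real observers may need more. Choose levels extending well to either side of that, and report the full step as planned.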